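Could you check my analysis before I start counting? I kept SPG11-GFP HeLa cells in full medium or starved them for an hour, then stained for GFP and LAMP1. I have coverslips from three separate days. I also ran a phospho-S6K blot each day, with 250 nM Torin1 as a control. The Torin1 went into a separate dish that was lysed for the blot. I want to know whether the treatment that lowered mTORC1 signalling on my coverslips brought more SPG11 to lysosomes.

These puncta form when SPG11 is recruited to lysosomes in a Rag-dependent way. Interpretation gets tricky when the imaged cells receive an mTOR inhibitor, which traps mTORC1 there and pushes SPG11 below its fed level, possibly by exclusion. Your Torin1 only touched the blot dish. Your coverslips compare feeding with starvation, which releases mTORC1, so the standard analysis applies.

Count LAMP1-associated puncta per cell at one threshold, keeping cells that have none. Divide each day's starved mean by its fed mean. Ratios consistently above one mean that starvation increased recruitment, as you would expect.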